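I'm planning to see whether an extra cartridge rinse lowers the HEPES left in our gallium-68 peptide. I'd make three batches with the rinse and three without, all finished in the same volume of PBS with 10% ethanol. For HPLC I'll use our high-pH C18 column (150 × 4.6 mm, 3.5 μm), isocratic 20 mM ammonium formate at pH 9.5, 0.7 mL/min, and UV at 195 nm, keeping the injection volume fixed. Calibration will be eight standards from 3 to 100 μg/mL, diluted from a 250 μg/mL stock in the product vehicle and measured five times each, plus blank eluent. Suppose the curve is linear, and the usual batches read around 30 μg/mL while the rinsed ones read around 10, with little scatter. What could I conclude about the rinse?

On its face, the rinse removes about two thirds of the residual HEPES, taking it from 30 to 10 μg/mL. Both values sit inside your calibration range, and a threefold gap with little scatter between separate batches is convincing even with three per group.

What gives me a moment's pause is that you're injecting PBS and ethanol into a purely aqueous eluent. HEPES is very polar and only weakly retained on C18, so the sample solvent could shift or broaden its peak, and chloride absorbs at 195 nm near the solvent front. Could that manufacture your difference? The rinsed and usual samples would need to carry substantially different amounts of salt or ethanol onto the column. But you finish both in the same volume of the same vehicle and inject a fixed amount, so any distortion is shared. With the standards made up in that vehicle too, it is also built into the calibration.

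The blank is eluent, so might the vehicle contribute a little signal under the peak? A constant contribution would appear in the standards as well and be absorbed by the intercept. It would also add equally to both sets of batches, so it couldn't open a gap of 20 μg/mL. And a linear response down to 3 μg/mL indicates that the method is following HEPES well below your lower reading.

So the straightforward reading holds. You could conclude that the extra rinse lowers residual HEPES by about 20 μg/mL, or roughly 67%, under your synthesis conditions. Report the mean and standard deviation of the three batches in each group, and multiply by the administered volume if you want the amount per dose.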